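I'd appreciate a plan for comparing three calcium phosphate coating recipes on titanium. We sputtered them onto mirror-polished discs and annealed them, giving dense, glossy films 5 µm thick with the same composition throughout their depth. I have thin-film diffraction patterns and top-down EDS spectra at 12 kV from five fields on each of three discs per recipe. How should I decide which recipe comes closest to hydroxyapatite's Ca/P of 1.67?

A hasty top-down ranking can pick the wrong recipe when coatings are rough, or so thin that the beam reaches a different layer. Rough anodized coatings can read up to about 0.5 higher than their polished sections. Your films, however, are smooth, uniform and 5 µm thick. At 12 kV the beam samples only about 1–1.5 µm of dense apatite, so your existing spectra suit the question and you can leave the discs whole.

1. Confirm that the spectra show no appreciable titanium, and set aside fields containing cracks or debris.
2. Divide calcium atomic percent by phosphorus atomic percent for each field, using identical quantification settings.
3. Average the five fields on each disc, then report the mean and spread of the three discs.
4. Rank recipes by distance from 1.67, treating differences within the disc-to-disc scatter as unresolved.

Finally, check that your preferred recipe shows hydroxyapatite by diffraction, because a mixture can hit the target ratio by coincidence. If an apatite film reads above 1.67, use infrared spectroscopy to look for carbonate.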